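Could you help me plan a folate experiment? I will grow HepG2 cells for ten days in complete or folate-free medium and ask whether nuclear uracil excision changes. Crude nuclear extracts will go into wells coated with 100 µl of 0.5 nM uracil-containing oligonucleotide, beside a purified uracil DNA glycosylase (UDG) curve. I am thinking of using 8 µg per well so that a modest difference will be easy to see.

First, make up every sample and standard with 1 µg/ml herring sperm DNA. Without it, both groups will show very little activity, and you could miss a real folate effect. HepG2 extract blocks the reaction on these plates, increasingly so above about 0.5 µg, yet your UDG curve would look perfectly healthy. Nuclear proteins may be masking the uracil, or some component may be inhibiting the enzyme. Cutting the load alone will not give you a dependable signal.

Second, reconsider the 8 µg. With the competitor DNA, you can expect proportionality through 4 µg, and anything higher needs checking. Titrate an extract from each medium at 0.5, 1, 2 and 4 µg, with matching uracil-free wells to account for nonspecific cleavage.

Third, put independent cultures from both media on each plate and convert their lesion-specific cleavage to UDG units per microgram. The herring sperm DNA will not inhibit your standards.

Provided both titrations are proportional around 2 µg, run the folate comparison at that load, with competitor throughout.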